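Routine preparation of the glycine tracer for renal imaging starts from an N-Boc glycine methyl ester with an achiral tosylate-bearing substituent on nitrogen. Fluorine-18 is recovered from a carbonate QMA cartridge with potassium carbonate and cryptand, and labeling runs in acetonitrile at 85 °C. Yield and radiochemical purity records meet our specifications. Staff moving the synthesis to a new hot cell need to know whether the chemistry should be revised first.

1. Keep the existing precursor and eluent, because this glycine derivative has no stereocenter. Its alpha carbon carries two hydrogens and its substituent is achiral, so losing and regaining a proton returns the same molecule.
2. Reserve redesign for esters with an enolizable stereocenter. Those can become nearly racemic during heated labeling when protected as Boc methyl esters, and N-trityl with tert-butyl appears to be the best defense. Tosylate elution does little for them, and its eluate is more basic after bicarbonate conditioning than after plain water. None of this calls for a change here.
3. Prepare the cartridge, elute, and dry the fluoride as usual, since these conditions already give acceptable yields and residual water slows labeling.
4. Label at 85 °C, then deprotect and purify according to the batch sheet, so that performance can be compared with earlier records.
5. Qualify the new hot cell with the standard yield, identity, and purity checks, which will reveal heating or transfer faults. Omit chiral HPLC, as there are no enantiomers to separate.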